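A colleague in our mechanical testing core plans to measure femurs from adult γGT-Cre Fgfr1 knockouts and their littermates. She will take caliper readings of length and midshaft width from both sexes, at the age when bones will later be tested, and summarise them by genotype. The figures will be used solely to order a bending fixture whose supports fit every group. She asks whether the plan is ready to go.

A rushed order based on control femurs alone could leave the core with supports too far apart for bones from the knockouts, which are small animals. Her plan avoids that by measuring each group directly.

The genotype does bring another issue to mind. This cross gives an excision signal in spine, on sparse evidence, even though long bone tests negative. Most of the knockouts have curly tails, and somewhat fewer than half have vertebral deformities whose cause is unknown. When someone wants to credit growth or bone changes to the kidney, that calls for separate spinal PCR, tail inspection and spine radiographs, with body length and whole-body density treated as potentially confounded if the spine is positive or malformed.

Here, however, the figures serve only to choose a fixture. A femur of a given length needs the same supports whether its size was set by the kidney, the transgene or something else. No result from the spine could change the order, and she is not using body length as a stand-in for femur length.

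The ordinary procedure is therefore right:

1. Confirm each animal's genotype and record its sex and age, so that the sample represents the bones to be tested.
2. Clean the femurs of soft tissue, zero the calipers, and measure length and midshaft width at consistent landmarks.
3. Repeat some readings to confirm that they agree.
4. Tabulate the mean and the full range for each genotype and sex, since the extremes determine what will fit.
5. Compare those ranges with the manufacturer's specifications, and choose supports that accommodate the shortest bone as well as the largest.

The resulting table should be described simply as femur dimensions in these animals. The plan is approved as written, and she can measure the bones and place the order without adding excision assays or radiographs.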